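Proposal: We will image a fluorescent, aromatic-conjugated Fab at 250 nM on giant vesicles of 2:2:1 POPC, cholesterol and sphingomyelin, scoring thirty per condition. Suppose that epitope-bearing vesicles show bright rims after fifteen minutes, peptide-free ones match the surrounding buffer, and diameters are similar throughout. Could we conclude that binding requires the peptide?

Review: A dilute protein here meets a large surface intended only as a carrier. Such surfaces can hold molecules through many weak contacts, much as a chromatography system can keep some injected peptide and release it in the next run. Aromatic-conjugated Fabs can do this on bare, cholesterol-rich vesicles even when they barely stain antigen-negative cells. Targeted binding then reads high, and about 3 mol% PEG2000-lipid is needed as a coat.

That explanation, however, requires the lipid alone to retain the conjugate. In the outcome you describe, the same membrane without peptide retains nothing detectable at the same dose. There would be no background binding for a coat to remove. You could conclude that the signal depends on the peptide, and I support using the uncoated vesicles as proposed.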